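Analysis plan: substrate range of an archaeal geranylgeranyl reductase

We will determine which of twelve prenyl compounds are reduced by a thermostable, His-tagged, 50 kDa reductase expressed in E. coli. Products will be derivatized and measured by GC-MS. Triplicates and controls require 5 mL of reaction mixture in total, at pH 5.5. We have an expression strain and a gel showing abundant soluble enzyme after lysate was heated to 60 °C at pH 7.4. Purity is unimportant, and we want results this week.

We will use unheated metal-affinity purification. Heat-enriched reductase can look soluble at neutral pH yet largely precipitate at pH 5.5, so accepted substrates could be scored as inactive. Our existing gel cannot reveal this because it precedes acidification. The evidence is qualitative, limited to one enzyme and without a proven cause, so step 5 checks our own material.

1. Calculate the requirement as mg = µM × mL × kDa / 1000. Here, 30 × 5 × 50 / 1000 gives 7.5 mg. At roughly 0.15 mg per mL of optimized autoinduction culture, we need about 50 mL, plus extra for the pilot and losses.
2. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Bind to cobalt resin tips and wash with neutral buffer. Loose cobalt or nickel resin should also serve.
4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution lowers recovery. EDTA carries stripped metal into the eluate and is unsuitable for enzymes needing chelatable metals. The alternative, about 240 mM imidazole, can interfere with derivatization and product recovery, so it requires testing or desalting.
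5. Hold an aliquot at the final pH, concentration and temperature for 80 minutes. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm turnover of a known substrate.
6. Acidify the remaining enzyme only while assembling reactions, using 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and incubate at 37 °C for 80 minutes. Measure the final pH, because the eluate also buffers.

We will interpret an absence of product only if the batch stayed soluble and reduced the known substrate.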